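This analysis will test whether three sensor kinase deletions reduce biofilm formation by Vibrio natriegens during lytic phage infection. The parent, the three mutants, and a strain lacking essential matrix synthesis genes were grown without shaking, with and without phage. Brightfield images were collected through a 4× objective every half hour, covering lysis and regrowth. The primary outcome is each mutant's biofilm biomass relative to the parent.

We will first calibrate segmentation on the infected matrix-null wells and exclude the kind of object they contain. Lysis can leave matrix-deficient strains with large aggregates that the parent lacks, so counting all dark pixels could conceal a defect. Whether this species does so must be checked. If aggregates exceed mature parental colonies in size, one maximum object area will apply to all wells before inverted intensity is summed. Held-out infected null wells must score near zero while true colonies survive. If sizes overlap, we will use matrix labeling.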